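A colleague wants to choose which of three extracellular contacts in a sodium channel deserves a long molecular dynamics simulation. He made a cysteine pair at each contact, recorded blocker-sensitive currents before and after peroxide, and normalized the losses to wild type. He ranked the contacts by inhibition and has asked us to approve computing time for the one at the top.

A ranking made this way could reward the most easily damaged cysteine instead of the most influential link. Peroxide can irreversibly inhibit a channel through one free engineered thiol. Wild type misses that contribution, which may differ enough between sites to reorder them.

Before committing computer time, he should record wild type, all six single mutants and the three doubles with a roughly 40-second pulse of 1 µM copper sulfate. Linking should give a change specific to a double mutant that remains after rinsing and disappears with one minute of 10 mM DTT. Copper can leave controls untouched, although support comes from one pair and each contact needs checking.

He should also expose the singles to peroxide followed by DTT, and test every construct with DTT alone, since a pair already bonded could rank falsely low.

Using fractions of current retained, the expected background is single1 × single2 / wild type, and approximate inhibition is 1 − double / background. He should rerank using each site's least disruptive reagent, remembering that whole-cell effects also reflect how many channels become linked.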